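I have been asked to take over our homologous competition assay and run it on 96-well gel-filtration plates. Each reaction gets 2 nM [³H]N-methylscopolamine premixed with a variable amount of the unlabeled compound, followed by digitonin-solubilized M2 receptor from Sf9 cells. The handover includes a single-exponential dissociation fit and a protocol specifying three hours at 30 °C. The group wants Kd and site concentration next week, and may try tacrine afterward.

Each well's counts record how much tracer was bound at the moment of separation. With this extract, occupancy climbs for about 20 minutes, sinks for hours, and then stays put from 9 to 21 hours. Sites seem to drift toward lower affinity. Unlabeled ligand behaves like the tracer, so my competition design has the same problem, and three hours would catch it on the way down. The dissociation fit cannot warn me of that. I'll plan on 15 hours and check it as follows.

1. I'll follow specific binding at total ligand concentrations of 2, 10, and 100 nM, correcting for isotope dilution. I'll sample sealed reactions at 5, 10, 20, 40, and 60 minutes, then at 3, 6, 9, 15, and 21 hours. An early flat stretch may just be the peak.

2. I'll fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), letting the final level P float. A is the amplitude of the slow decline. Evaluating (A/P)·exp(−k_slow·t) at three hours will estimate the fraction by which the old protocol reads high.

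3. I'll look at the tail before blaming denaturation. If it levels off above zero, redistribution is the better reading. If it keeps sinking, I have to suspect inactivation.

4. I'll adopt 15 hours only if it lies on the measured plateau at all three concentrations.

5. I'll run a separate saturation curve for that duration and check that the matching time-course values fall on it. Kd should be around 10 nM. A labile subset of receptors could mimic the plateau, so if I remain doubtful, I'll add saturating radioligand late and look for recovery.

Cooperativity within oligomers might explain the shift, but it is unproven and I won't claim it. Tacrine will need fresh validation because it can conceal the peak while slowing equilibration. For that work I'll start at 21 hours and check that simultaneous and sequential additions converge.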